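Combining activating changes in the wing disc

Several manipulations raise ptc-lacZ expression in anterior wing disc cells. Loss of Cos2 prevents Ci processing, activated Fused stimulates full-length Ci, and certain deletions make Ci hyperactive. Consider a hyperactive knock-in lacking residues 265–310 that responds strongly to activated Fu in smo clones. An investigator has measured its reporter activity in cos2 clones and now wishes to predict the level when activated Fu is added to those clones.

Expect the level to fall, or at best to hold steady. These activating changes cannot simply be added together, because the deletion also removes the Fu sites S286/T294. Without Cos2, Fu roughly doubles the activity of intact Ci, yet often inhibits Ci missing a site cluster. A strong response with Cos2 does not alter this prediction, since Cos2 probably helps Fu act through the remaining sites.

Always map an alteration against all reported sites, including S218, S286/T294, S1230 and S1382. Then, with the knock-in as the sole Ci source, measure smo and smo cos2 clones with and without activated Fu. Activity equals clone intensity divided by wild-type border intensity from the same experiment. Subtract activity without Fu from activity with it, and test two-sided. Dose-matched wild type should rise. Stain full-length Ci and anterior Engrailed to check abundance and reporter saturation.

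The inhibition is unexplained, and its evidence is confined to membrane-tethered Fu. Confirm the responsible sites with point mutants, and assess normal border signaling separately, with and without Fu kinase activity.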